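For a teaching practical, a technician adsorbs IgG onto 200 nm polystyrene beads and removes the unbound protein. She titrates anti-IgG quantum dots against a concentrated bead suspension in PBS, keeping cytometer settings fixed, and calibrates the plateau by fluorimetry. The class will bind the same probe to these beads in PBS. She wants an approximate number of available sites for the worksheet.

1. What would a hasty correction for protein screening get wrong?

It would understate the available sites ten- to twentyfold by allowing for surrounding proteins that are absent.

2. When does that screening matter?

It matters in concentrated serum or plasma, where labelling of adsorbed coatings can fall to roughly 5–20% of the buffer signal despite removal of free target. Here, both measurement and use take place in PBS.

3. Which number belongs on the worksheet?

She should give the calibrated dots per bead at saturation, unadjusted. With about one antibody per dot, this estimates the average number of available sites.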